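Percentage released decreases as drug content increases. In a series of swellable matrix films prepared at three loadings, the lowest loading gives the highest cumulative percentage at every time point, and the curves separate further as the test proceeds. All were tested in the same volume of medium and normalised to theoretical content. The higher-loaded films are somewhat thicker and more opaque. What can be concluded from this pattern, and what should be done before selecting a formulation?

The pattern most likely means that release is limited by drug solubility, either in the medium or within the swollen film. It does not show that the lowest loading is best, since 30% of 3 mg is more than 60% of 1 mg. Greater thickness also lowers the percentage by lengthening the diffusion path, while opacity suggests undissolved or crystalline drug.

First replot the data as mass released per unit area, and assay the films, because normalising to theoretical content makes any drug lost during casting look like poor release. Then compare the concentrations reached with the measured solubility in that medium.

If the curves level off at a similar concentration, the medium is saturating. Repeat with more volume or surfactant, keeping the full dose below a third of saturation. If the differences persist under sink conditions, cast the films at equal thickness and examine them by polarised microscopy or X-ray diffraction, before and after wetting. Crystals would call for a lower loading or an inhibitor such as PVP. Without them, a thinner or faster eroding matrix should help. Extracting the spent films will confirm where the remainder is. With amorphous nanoparticles in a persistent gel, even the mass released can fall as loading rises, probably through precipitation inside, and in that case try a faster disintegrating matrix before additives.

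Select the lowest loading that delivers the required mass over the intended time and remains stable in storage.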